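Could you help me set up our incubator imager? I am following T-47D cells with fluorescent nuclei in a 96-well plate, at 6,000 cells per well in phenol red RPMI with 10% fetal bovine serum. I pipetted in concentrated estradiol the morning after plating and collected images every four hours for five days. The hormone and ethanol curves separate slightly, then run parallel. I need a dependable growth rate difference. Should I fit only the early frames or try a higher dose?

Change the feeding before you change the fit. During an undisturbed imaging run, the cells condition their medium, and that can suppress estradiol stimulation. More hormone or extra volume is unlikely to help, because the secreted material stays. Saturation is also a poor assumption, as 10% serum supplies only about 7 pM estradiol.

1. Plate 1,000 cells in 100 µL and let them attach overnight.
2. Make warm medium containing 1 nM estradiol, and a matching ethanol control.
3. Draw off essentially all the liquid, a few wells at a time, and immediately run 100 µL of the appropriate medium down the wall.
4. Repeat this between scans every 24 hours, including in controls.
5. Fit log nuclear count against time while wells are subconfluent, and subtract the vehicle slope from the estradiol slope.

Controls may grow more slowly, so compare images before and after changes to check for cell loss. The evidence comes mostly from three-day metabolic assays in one laboratory. Validate your five-day format by piloting changed and unchanged wells at two densities, each with its own vehicle.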